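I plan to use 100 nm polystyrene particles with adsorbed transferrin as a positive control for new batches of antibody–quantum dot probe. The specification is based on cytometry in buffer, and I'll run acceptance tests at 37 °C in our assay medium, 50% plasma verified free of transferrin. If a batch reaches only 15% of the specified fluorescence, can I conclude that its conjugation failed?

Most people would worry about dissolved transferrin soaking up the probe, but your verified depletion takes care of that.

My concern is that a benchmark set under one condition is being applied under another. Binding needs an approachable target, so anything that obstructs the approach makes a sound probe look poor. In liverwort nuclei, a fixation that suits normal plants can leave a good DNA probe with no signal in a nuclear lamina mutant, possibly because crosslinks keep it from its sequence.

Your obstruction would probably be the soft corona, a loose layer of plasma proteins around each particle. It would push the reading down, and you might discard a good batch.

Labelling of adsorbed proteins in 50% plasma ordinarily gives about 5–20% of the buffer fluorescence, despite depletion and even though the epitopes stay on the particles. A result of 15% therefore cannot condemn the conjugation.

Judge each batch by titration in buffer. Start near 10¹² particles/mL, deliberately putting many in the beam at once because single ones are lost in noise, and use identical concentrations and settings for the reference batch. To explain the plasma reading, run two further tubes. Particles exposed to plasma, washed and labelled in buffer test whether epitopes remain. Particles labelled in buffer, washed and read in plasma test whether light is lost. If both equal the buffer value, attribute the shortfall to hindered binding and set a separate specification for plasma.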